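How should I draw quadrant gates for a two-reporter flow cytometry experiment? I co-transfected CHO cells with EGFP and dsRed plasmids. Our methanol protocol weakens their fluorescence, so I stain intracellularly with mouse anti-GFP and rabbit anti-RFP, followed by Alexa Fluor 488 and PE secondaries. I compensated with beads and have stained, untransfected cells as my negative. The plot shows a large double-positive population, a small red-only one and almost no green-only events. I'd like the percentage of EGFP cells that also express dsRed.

You need cells expressing only EGFP, stained with the entire panel, before you can place the red gate. Some rabbit antibodies against RFP also bind EGFP, which moves green-only events into the double-positive quadrant and leaves red-only events where they belong. Neither beads nor untransfected cells can reveal this, because neither contains EGFP. Efficient co-transfection would give your plot too, so the plot cannot settle it.

1. Transfect one well with EGFP alone and another with dsRed alone. Process both exactly like your sample, with all antibodies, and acquire at the same settings.
2. Plot PE against green for the EGFP-only tube, and inspect the whole brightness range. If PE is elevated, run another tube lacking the anti-RFP primary. A return to baseline implicates that primary. Remaining signal suggests spillover, secondary binding or autofluorescence.
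3. Replace a cross-reacting primary and repeat both controls. Alternatively, run live, unstained cells with suitable compensation and measure native dsRed, allowing that dim cells may be missed. To compare native and antibody signals together, use a fixation that preserves fluorescence and a far-red secondary, since PE overlaps dsRed.
4. Draw the gates from the single-reporter tubes. Verify that EGFP-only cells fall below the red boundary and dsRed-expressing cells above it, then divide double-positive events by all green events.

For a rough correction of your current stain, calculate p = (f − c)/(1 − c). Here p is the true co-expressing share of green events, f is their observed red-positive share, and c is the red-positive share of green events in the EGFP-only tube. This requires comparable EGFP expression and detection of every dsRed cell. As c approaches one, small errors overwhelm the answer, so stain again with another antibody.

Many anti-RFP antibodies are specific, and the evidence for this problem is slight and comes from microscopy. Your EGFP-only tube will show whether it applies here.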